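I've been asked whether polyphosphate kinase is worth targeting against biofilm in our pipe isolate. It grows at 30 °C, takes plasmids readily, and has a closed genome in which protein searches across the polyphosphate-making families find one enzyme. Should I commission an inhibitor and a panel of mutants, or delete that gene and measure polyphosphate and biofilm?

I'd be letting one knockout speak for a whole activity. That can mislead when a second enzyme survives, making little product but controlling the behaviour. In Acinetobacter baumannii, losing PPK1B can lower polyphosphate and spare biofilm, while losing PPK1A does the reverse. Nobody knows why, and labs' results are mixed, so strains with two copies need checking.

Mine has no second enzyme, and the search went by protein similarity, so a misleading gene name can't have hidden one. This deletion removes the entire target. I'll make it, compare polyphosphate and biofilm with the parent's, and drop the target for this purpose if polyphosphate falls and biofilm holds.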